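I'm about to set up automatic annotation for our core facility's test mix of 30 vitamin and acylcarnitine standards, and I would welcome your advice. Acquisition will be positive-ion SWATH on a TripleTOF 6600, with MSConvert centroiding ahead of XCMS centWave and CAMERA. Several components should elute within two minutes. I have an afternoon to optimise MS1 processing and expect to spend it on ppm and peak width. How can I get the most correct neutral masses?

Spend the afternoon on `prefilter`, changing `c(3, 100)` to `c(0, 0)`. Left alone, it costs such mixtures roughly seven in ten adducts and fragments, even though the protonated peaks mostly look fine. CAMERA then lacks the ion pairs to calculate half or more of the masses, and tuning ppm or peak width won't bring them back. Afterwards, turn down the `groupCorr` correlation cutoff to get more compounds annotated. How much wrong merging that causes is unsettled. Choose the settings under which your standards, particularly those early ones, keep their partner ions and come out at the right mass.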